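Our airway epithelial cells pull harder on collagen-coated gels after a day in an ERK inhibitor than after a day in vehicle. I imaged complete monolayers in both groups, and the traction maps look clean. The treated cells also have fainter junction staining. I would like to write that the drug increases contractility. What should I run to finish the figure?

That claim could mistake a fall in your controls for a rise in treated cells. Controls can lose over half their traction on closing, so unchanged treated cells may look weaker beforehand and stronger afterwards. Evidence for this is limited, so test your line.

Run both groups together at about 80% and 100% coverage, with equal timing, in at least three experiments. Compare ln(treated/control traction) between coverages, with a confidence interval, and plot absolute traction. If controls fall and treated cells are convincingly flat, write that they lack the drop at confluence.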